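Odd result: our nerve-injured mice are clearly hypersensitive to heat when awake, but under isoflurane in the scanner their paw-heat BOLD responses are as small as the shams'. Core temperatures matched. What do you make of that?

My best bet is that isoflurane is masking the difference. It suppresses spinal nociceptive transmission and cortical responses, and dilates vessels so that BOLD has less room to rise. Small responses in both groups suggest a floor effect, so this doesn't contradict your behavioral result.

I would consider these causes, in order:

1. The anesthesia is too deep. Try medetomidine at about 0.05 mg/kg followed by 0.1 mg/kg/h intravenously, or roughly double that subcutaneously, with 0.5% isoflurane. Medetomidine is itself analgesic, so also pilot isoflurane alone at about 1 to 1.2%, confirming adequate sedation.
2. The heat isn't reaching the sensitive skin. Measure temperature at the paw surface, standardize contact pressure and match the site tested awake. After spared nerve injury, for example, a centrally placed probe can sit on denervated skin and miss the lateral sural territory. Paws also cool despite a normal core temperature, so hold them at about 32 °C between stimuli.
3. The cradle is a competing heat stimulus. Holding core temperature by floor heating alone can push belly skin past the nociceptor threshold of about 40 to 42 °C. That may suppress paw responses in both groups through diffuse noxious inhibitory control, though the effect on BOLD is untested. With a mouse in the bore at your usual settings, measure skin contact over the pipes using a probe calibrated in the magnet. Above about 39 °C, warm the enclosure to near 36 °C so the floor can run cooler, and retest.
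4. The temperature misses the range where the groups differ. Withdrawal tests measure threshold, and one fixed stimulus may be too weak or too strong to reveal a shift. Try 42, 44, 46 and 48 °C for 10 to 15 seconds each, at least a minute apart, checking the skin afterward.
5. The analysis misses the effect. Inspect raw time courses for delayed or prolonged responses, and look at thalamus, insula and cingulate as well as S1. Ongoing activity in injured mice could also raise the baseline, which a perfusion scan would help assess.

The quickest discriminator is electrical stimulation of an uninjured forepaw in the same session. A weak response points to anesthesia or physiology, so check carbon dioxide and oxygenation too. A strong one points toward heat delivery or selective suppression of nociception. Neither result rules out cradle heat.

If responses become robust but remain equal, the hypersensitivity may be mainly spinal or depend on wakefulness. I would then move to habituated awake imaging, or map c-Fos after awake heat stimulation.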